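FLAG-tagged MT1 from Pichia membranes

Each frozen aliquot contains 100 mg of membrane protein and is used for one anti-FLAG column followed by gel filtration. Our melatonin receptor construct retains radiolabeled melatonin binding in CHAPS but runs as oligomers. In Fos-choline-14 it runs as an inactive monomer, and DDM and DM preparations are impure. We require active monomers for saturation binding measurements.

1. Extract each aliquot in 50 mL of buffer containing 0.25% Fos-choline-14 and 0.1% CHAPS (w/v). The former disperses MT1, while the latter protects binding.
2. Wash, elute and gel-filter with each detergent at 0.1%. Fos-choline-14 should always match or exceed CHAPS by weight, because shifting to mostly CHAPS produces oligomers again.
3. Do not raise CHAPS to its critical micelle concentration of roughly 0.5%. Fos-choline-14 micelles are already present.
4. Measure binding specifically in the monomer fractions, because oligomers also bind melatonin.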